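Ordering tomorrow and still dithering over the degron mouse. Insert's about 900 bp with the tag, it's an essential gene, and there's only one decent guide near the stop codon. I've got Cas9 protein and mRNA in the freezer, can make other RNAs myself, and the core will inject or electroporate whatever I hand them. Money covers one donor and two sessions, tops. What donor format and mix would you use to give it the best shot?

I'd order a sequence-verified plasmid with roughly 1 kb arms, amplify the donor with 5′-biotinylated primers, and have it injected into both blastomeres at the late 2-cell stage with Cas9-monomeric streptavidin (Cas9-mSA) mRNA. The long G2 favors recombination. The fusion is meant to bring donor to the cut but may add little, so your ordinary Cas9 mRNA is also reasonable. You'd need to transcribe the fusion mRNA, so request the template from Addgene tomorrow.

Start with 75 ng/µl capped, polyadenylated Cas9-mSA mRNA, 50 ng/µl guide and 20 ng/µl donor in RNase-free injection buffer, about 45 to 48 hours after hCG. Remove the template with DpnI, purify thoroughly and spin the mix hard before loading. Aim for 100 to 150 embryos per session.

Because the gene is essential, the main risk is damaging the other allele. Cutting at or just after the stop is safest. If your guide cuts coding sequence, inject only one blastomere in half the embryos, so unedited cells can support a mosaic founder. Make sure the donor destroys the guide site, removes the native stop and keeps the linker and tag in frame.

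Test cutting beforehand, and genotype 15 to 20 blastocysts from session one before committing session two. If cutting is poor, use your Cas9 protein next. If cutting is good but survival is poor, halve the Cas9 and inject one blastomere. If you get mostly indels, try adding 100 ng/µl CasRx mRNA and three Polq guides at 50 ng/µl each to briefly suppress competing microhomology-mediated end joining. The gain varies by locus, and genomic safety isn't well established.

If the core rarely injects 2-cell embryos, I'd instead buy long single-stranded DNA with 100 base arms for pronuclear injection, at 10 ng/µl with about 30 ng/µl Cas9 protein and 15 ng/µl guide. That works well at this size, though truncated insertions occur. AAV6 donor plus RNP electroporation is another good choice if they run it routinely, but naked DNA this long electroporates poorly.

Screen founders with primers outside both arms, then sequence the whole allele and check copy number in the F1s, since concatemers can pass junction PCR. Intercross early to confirm that tagged homozygotes are healthy without ligand.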